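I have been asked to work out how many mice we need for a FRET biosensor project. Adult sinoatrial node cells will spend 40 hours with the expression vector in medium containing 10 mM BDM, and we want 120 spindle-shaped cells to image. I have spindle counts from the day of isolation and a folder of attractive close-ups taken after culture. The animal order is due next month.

My estimate depends on how many spindles remain at 40 hours, and neither source tells me that. In BDM, I should expect shortening and rounding much as in plain medium. A few cells stay fresh-looking, and those could fill this folder.

I will therefore plan around 20 µM (S)-nitro-blebbistatin, washed out before imaging, because it keeps both length and spindle fraction. Ordinary blebbistatin at about 6.5 µM keeps length, but costs some spindles and fluoresces enough to disturb FRET.

Since labs report mixed outcomes, I need my own yield. I will split about three isolations among nitro-blebbistatin, BDM and no supplement, then photograph random wide fields at 0 and 40 hours. Spindle percentage is 100 × elongated cells / all cells, counting the rounded ones. I will also log cells per field for detachment, and midline lengths, noting that these cover spindles only.

Then I can divide 120 by the number of sensor-expressing spindles each mouse yields at 40 hours, round up, and allow for variation between isolations.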